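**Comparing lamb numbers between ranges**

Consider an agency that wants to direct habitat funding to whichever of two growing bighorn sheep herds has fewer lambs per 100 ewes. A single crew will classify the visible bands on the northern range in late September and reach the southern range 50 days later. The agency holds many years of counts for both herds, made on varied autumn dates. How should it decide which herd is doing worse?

A ranking of partial counts can reflect the order of the visits. Although no young are born in autumn, the herd visited last is not necessarily at a disadvantage. For Newfoundland woodland caribou in their growth phase, recorded ratios are higher by some 10 calves per 100 cows for each month later in the season, averaging across herds and years. Their decline phase shows little or no such relation. Sheep could differ in both size and direction of effect, so the allowance should come from local records.

Fit historical lamb ratios to day of year, herd and a linear year trend, keeping growing and declining periods apart. Multiply both ends of the growth slope's 95% confidence interval by 50, even when that interval spans zero. Subtract each product from the south-minus-north difference, and extend the resulting range to include sampling error.

The agency should fund the poorer herd if the whole range lies on one side of zero. If it straddles zero, the agency should survey both herds in the same week before awarding the money.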